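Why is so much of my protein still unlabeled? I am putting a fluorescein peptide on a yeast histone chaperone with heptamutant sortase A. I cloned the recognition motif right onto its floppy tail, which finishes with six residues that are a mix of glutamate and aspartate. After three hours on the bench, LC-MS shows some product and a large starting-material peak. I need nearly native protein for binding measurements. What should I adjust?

Most people would add enzyme or leave the tube overnight. That may yield more product, but it also gives more opportunity for hydrolysis and leaves the likely cause in place. Your motif sits against an acidic stretch, which can make even a floppy tail a sluggish substrate.

Reclone with one glycine just before the motif, and leave the extra glycine after it. With plentiful partner, this should allow roughly nine-tenths conversion over several hours. Ten residues of glycine and serine are much faster, but take you further from native.

Test the new version at room temperature with your actual fluorescein peptide concentration, since economizing on dye can reduce both speed and yield. Collect a spectrum every half hour up to four hours. After deconvolution, calculate product / (product + substrate + hydrolyzed protein) from peak areas, grouping adducts with their parent peaks, and stop at the plateau.

This behavior is documented in very few proteins, so run your old construct alongside to check the diagnosis. Finally, confirm that labeled and native chaperone bind histones similarly.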